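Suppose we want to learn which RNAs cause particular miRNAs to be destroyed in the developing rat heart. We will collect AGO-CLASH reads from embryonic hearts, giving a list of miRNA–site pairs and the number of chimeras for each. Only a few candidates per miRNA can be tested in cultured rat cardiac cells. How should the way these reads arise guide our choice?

A chimera requires a miRNA and a site to meet in Argonaute, be ligated and survive library preparation. Roughly, then, count is proportional to target abundance × site occupancy × recovery efficiency. None of those terms directly measures destruction of the miRNA, which usually requires extensive 3′ pairing.

In mice, counts from embryonic tissue do poorly predict which conserved, well-paired sites trigger degradation in fibroblasts. The reasoning above might explain that, but so might tissue differences, partial knockdown or redundant triggers. For rat heart, treat it as a risk to plan around.

1. A scarce site must be seen before it can be judged, so enrich the libraries with biotinylated probes for the chosen miRNAs.

2. Look for the pairing typical of triggers. Retain UTR and noncoding RNA sites with a perfect seed match, followed by no more than seven consecutive mismatches, and with a run of at least six pairs in the miRNA's last 13 nucleotides. This sacrifices triggers with little 3′ pairing, which occur in flies.

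3. Require positive vertebrate phyloP scores in both paired stretches.

4. Compute each site's minimum free energy with only the miRNA's 3′ region. Take the three most negative per miRNA that the cultured cells express, including those with few reads. This ordering is usable, though its superiority is unproven, and most picks will fail.

5. Test function by CRISPR interference. Two guides must each elevate the miRNA without elevating the passenger strand.

6. Remove about 100–300 base pairs around each hit, and measure the miRNA with and without ZSWIM8. Losing the main trigger should raise the miRNA and narrow that difference. If degradation remains, combine deletions.

Counts perform differently in different labs, so before ordering guides, locate several known, active triggers in both rankings, before and after filtering. That reveals which ranking finds them without explaining why, and it favors filters built around such triggers. If neither does, revisit depth, cell type and filters. If only energy does, use energy. If counts do, weigh them with pairing and still test the well-paired rarities.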